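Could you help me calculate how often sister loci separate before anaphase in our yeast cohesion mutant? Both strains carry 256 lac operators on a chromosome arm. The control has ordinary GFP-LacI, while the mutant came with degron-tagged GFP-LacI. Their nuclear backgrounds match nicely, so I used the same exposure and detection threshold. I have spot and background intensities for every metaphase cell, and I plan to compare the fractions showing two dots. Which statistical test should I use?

A quick comparison could understate the cohesion defect, because separated sisters may be too faint to count in your mutant. Each carries only half the signal of an unresolved pair, and your matching backgrounds do not establish matching occupancy.

Degradation can remove LacI from DNA, adding to its slow dissociation: Kd,app = (koff + kdeg)/kon. Below saturation, the degron could cost around tenfold in brightness. Recovering that signal-to-noise would take about a hundredfold more exposure if background shot noise dominates. Fix the label first.

1. Put the same stable LacI fusion under a weak promoter in both strains. This matters most. If rebuilding further, use C-terminal GFP and symmetric operators.

2. Image G1 cells across a range of expression at identical settings, including unlabelled cells for autofluorescence. Keep protein variants separate in the analysis.

3. Integrate each background-subtracted spot and a surrounding nuclear ring. Find where spot intensity levels off, and treat that plateau as N = 512 molecules.

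4. Calculate free concentration as C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with volume in litres.

5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), allowing n to vary, and use the lowest expression near saturation. Uniformly saturated cells give only an upper bound on Kd,app.

6. Check the calibration against a shorter array and a tagged protein of known abundance. A plateau that is not truly full inflates Kd,app.

7. Confirm that you reliably detect both sisters in anaphase cells of each strain. Then score metaphase cells blind, report those without dots, and compare two-dot fractions using logistic regression that accounts for independent cultures.

Your existing data offer a first check: plot total spot intensity against background for each strain. Measure the gap this way, since the expected size rests on one degron and direct interference with binding could contribute.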